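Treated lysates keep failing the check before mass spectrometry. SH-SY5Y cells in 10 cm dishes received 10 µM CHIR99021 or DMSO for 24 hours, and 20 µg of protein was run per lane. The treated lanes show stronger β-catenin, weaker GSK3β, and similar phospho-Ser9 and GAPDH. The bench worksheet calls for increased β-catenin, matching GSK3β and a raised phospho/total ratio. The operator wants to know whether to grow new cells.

The likely fault is in the worksheet. Under these conditions, CHIR99021 can decrease GSK3β protein in addition to blocking its activity. Less GSK3β with more β-catenin and steady GAPDH fits a drug response, so keep the lysates while you correct the check.

1. Delete the requirement for matching GSK3β, and state that a decrease is allowed. This is the change that prevents good batches from being thrown away.
2. Assess loading from GAPDH or a total-protein stain. Suspect underloading, poor transfer or degradation when all the bands fade together.
3. Quantify β-catenin, GSK3β and phospho-Ser9 individually, using fold change = (band/GAPDH in treated cells) ÷ (band/GAPDH in matched DMSO).
4. Delete the ratio requirement too. An unchanged phospho band over a total that has dropped to two thirds gives a ratio 1.5 times higher, although no phosphorylated protein was gained. The drug acts at the ATP site without needing Ser9 phosphorylation. Keep that measurement for the record, and list both components whenever you quote the ratio.
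5. Establish a β-catenin limit from several independent pilot batches given 10 µM for 24 hours. It must lie outside the spread of DMSO replicates. Where possible, confirm the pilots by AXIN2 induction or a Wnt reporter.
6. Test the revised worksheet. Confirmed batches should pass, and comparisons between two DMSO samples should fail.
7. Release the stored lysates if they meet the β-catenin limit and are evenly loaded.

If GSK3β drops consistently in your hands, count that as supporting evidence. Neither the cause nor the typical extent of the drop is established, so do not require it without validating it yourself. Run new pilots before applying the worksheet to a short exposure or a different inhibitor.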